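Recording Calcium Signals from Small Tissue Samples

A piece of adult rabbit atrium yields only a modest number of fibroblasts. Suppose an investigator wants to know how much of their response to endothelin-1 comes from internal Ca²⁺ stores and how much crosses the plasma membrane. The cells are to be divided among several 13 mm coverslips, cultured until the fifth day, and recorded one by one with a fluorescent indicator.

The most consequential choice may be how much glass the suspension wets. Cardiac fibroblasts from adult mice, when given few neighbors, come to resemble myofibroblasts in roughly five days. Their angiotensin II-evoked release weakens, and entry may vanish. Cultures above approximately 300 cells/mm² generally keep both signals.

Seeding density is the number of attached cells divided by πd²/4, where d is the wetted diameter. Thus 10,000 cells covering a 13 mm coverslip give about 75 cells/mm², whereas a 5 mm spot gives about 500.

To make such a spot, harvest cells after a day of pre-plating and set 10 µL containing 10,000 cells on dry glass. Keep the drop humidified for one to two hours, then gently flood the dish. Withdraw serum at least a day before imaging, and sample small areas within cells near the center.

The guideline is provisional even in mice. For rabbit cells and endothelin-1, test a range of densities, recording responses and staining for α-smooth muscle actin. This marker accompanies weak signaling but is not established as its cause.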